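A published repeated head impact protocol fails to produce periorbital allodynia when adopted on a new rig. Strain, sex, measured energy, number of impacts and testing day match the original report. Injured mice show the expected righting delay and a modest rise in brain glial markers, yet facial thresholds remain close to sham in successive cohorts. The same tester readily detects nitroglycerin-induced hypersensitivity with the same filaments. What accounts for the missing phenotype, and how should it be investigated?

Most likely, the new rig delivers a different injury at the same energy, and impact site is the first thing to check. With CHIMERA, hits over bregma can produce allodynia while hits about 5 mm forward leave thresholds near sham, yet still delay righting and raise glial markers. Those signs show that the brain was affected, whereas allodynia probably depends more on meningeal and periosteal afferents. The nitroglycerin response largely clears the assay.

1. Placement or head mechanics may differ. Ink the piston, check contact on cadavers, and fix the head position for bregma using external landmarks. The site effect is uncertain in females and on other devices, so test it directly. Tip hardness, padding and restraint also change loading. Compare high-speed video and contact marks with the original laboratory's, then match their setup.

2. Drugs may suppress sensitization. Compare perioperative analgesics and anesthesia duration, which are often underreported, and discuss any changes with the vet.

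3. The time course may have shifted. Test at baseline and days 1, 3, 7 and 14.

4. Sensitization may be latent. Once the time course is complete, give both groups normally subthreshold nitroglycerin, around 0.1 mg/kg. A response confined to injured mice supports this.

Start with the ink check, request the original drug records, setup video and raw thresholds, and check that your shams are not already more sensitive than theirs. Then run one blinded cohort comparing sham, current and corrected, bregma-centered setups at equal energy, with about ten to twelve mice each, including the time course and challenge. Estimate the difference between setups directly, with a confidence interval.

If that stays negative, test one batch of mice on both rigs, or adopt an established weight drop headache model. The original effect may be overestimated or depend on local conditions, and raising the energy alone risks fractures without explaining the discrepancy.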